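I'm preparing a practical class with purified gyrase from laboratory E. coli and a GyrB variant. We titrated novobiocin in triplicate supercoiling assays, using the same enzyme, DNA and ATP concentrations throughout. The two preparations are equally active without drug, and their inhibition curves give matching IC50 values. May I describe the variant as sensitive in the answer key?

Yes, the IC50 comparison supports that answer. Matching half-maximal concentrations can hide resistance when the drug is a poison, because its effect depends on how many cleavage complexes it traps, and that amount can collapse while potency looks normal. Your drug is novobiocin, which competes with ATP and acts as a catalytic inhibitor. Loss of supercoiling is therefore the relevant readout, and there is no cleavage plateau to compare. Report the variant-to-wild-type IC50 ratio with its replicate uncertainty, state the ATP concentration, and describe the enzyme as sensitive under those conditions.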